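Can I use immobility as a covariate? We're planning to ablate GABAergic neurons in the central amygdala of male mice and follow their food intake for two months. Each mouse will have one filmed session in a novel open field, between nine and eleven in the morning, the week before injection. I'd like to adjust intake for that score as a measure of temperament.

Best answer: Daily activity rhythms would be the common concern, but your fixed morning slot covers them.

Pairing an inhibitory-cell lesion with a stillness score does sound risky. Networks stripped of inhibition can become unstable, which probably explains why this ablation can cause epilepsy within one to two months. New arenas seem to provoke attacks, so immobility measured after the lesion needs simultaneous video-EEG.

But the cells must already be gone for that to affect a score, and your session precedes the injection. Nothing the lesion later does can change it. Score the videos normally, balance the groups on immobility before surgery, and enter each mouse's value as a prespecified baseline covariate.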